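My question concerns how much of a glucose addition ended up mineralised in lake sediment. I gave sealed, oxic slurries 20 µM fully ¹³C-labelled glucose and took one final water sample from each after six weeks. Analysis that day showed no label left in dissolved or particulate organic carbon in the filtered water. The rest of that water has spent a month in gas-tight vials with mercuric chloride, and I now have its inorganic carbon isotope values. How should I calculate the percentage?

The usual calculation is to divide the excess inorganic ¹³C by the ¹³C added, and that is right here. Poisoned vials can mislead when surviving cells respire leftover labelled material in storage, which is the reason for checking them against substrate loss in frozen aliquots. Your water held no labelled organic carbon, so survivors had none to convert.

Multiply dissolved inorganic carbon by its ¹³C atom fraction above natural abundance, scale to the bottle's water volume, and include headspace CO₂. Divide by the label supplied, 120 µmol ¹³C per litre, and multiply by 100.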